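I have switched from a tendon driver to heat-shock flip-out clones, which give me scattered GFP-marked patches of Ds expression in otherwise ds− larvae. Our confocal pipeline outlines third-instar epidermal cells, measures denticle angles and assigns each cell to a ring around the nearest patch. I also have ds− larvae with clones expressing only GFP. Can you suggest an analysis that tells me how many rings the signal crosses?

Most people would test each ring against the GFP-only clones and report the outermost significant one. That can exaggerate the distance, because remote cells can shift even where Ds cannot signal. Automated measurement records those shifts just as faithfully as real responses.

My plan would be to induce both kinds of clone in ft− larvae as well, with the same insertion and heat shock. Ds cannot make bridges there. The GFP-only ft− clones are essential, since that mutant has its own denticle pattern.

With genotypes hidden, score each denticle as the cosine of its angle to the direction of the clone. Average by ring within each larva, matching denticle rows across groups and dropping cells between two clones. Calculate Ds clones minus GFP-only clones separately in each mutant, then subtract the ft− difference from the ds− difference. Bootstrap whole larvae for intervals.

Count outward only while that remainder is convincingly positive. Confirm that ring one does not clearly repolarise in ft− animals, and that ring two turns mainly where ring one has turned. Compare clone sizes too, since you are assuming similar side effects in both mutants.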